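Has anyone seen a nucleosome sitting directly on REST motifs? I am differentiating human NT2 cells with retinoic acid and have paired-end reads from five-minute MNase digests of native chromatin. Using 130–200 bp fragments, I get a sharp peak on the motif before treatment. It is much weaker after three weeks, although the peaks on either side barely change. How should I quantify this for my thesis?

That peak may be the REST complex itself. Bound sites can give roughly 122–137 bp fragments after a short native digest, and their upper range passes your filter. Not every lab finds this, so check your untreated cells by plotting insert size against midpoint distance from the motif.

Then quantify the centre and flanks independently. Start with 122–137 bp for the former and 162–188 bp for the latter, raising the 162 bp boundary if the central cloud reaches it. Keep 138–161 bp out of the flanking curve. You lose the textbook 147 bp fragments, but nucleosomes with uncut linker remain.

Provided the digests match, hold the windows constant between time points. Sum midpoints into 10 bp bins, smooth over three, and normalise each curve to its own mean. Cluster by untreated central signal and reuse those clusters at three weeks.

Call it a "central signal" in your thesis until you have H3 ChIP at light and heavier digestion and REST ChIP at both times. Unchanged flanking peaks do not show that REST stayed.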